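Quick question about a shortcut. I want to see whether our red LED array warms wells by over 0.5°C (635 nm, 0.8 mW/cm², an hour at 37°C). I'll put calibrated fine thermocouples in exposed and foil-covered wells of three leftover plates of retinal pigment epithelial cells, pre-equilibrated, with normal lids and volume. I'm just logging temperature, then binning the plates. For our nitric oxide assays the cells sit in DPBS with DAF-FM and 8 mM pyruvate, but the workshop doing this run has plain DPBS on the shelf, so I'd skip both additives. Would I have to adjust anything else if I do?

At 0.8 mW/cm² for an hour, the array delivers about 2.9 J/cm². How much that warms a well depends on what absorbs the light, how much heat arrives from the array itself, and how quickly the plate loses heat to its surroundings. Leaving out the additives matters only if it changes one of those things.

DAF-FM absorbs in the blue-green, near 495 nm, and at micromolar concentrations contributes essentially nothing at 635 nm. Pyruvate does not absorb red light either. Any appreciable absorption in the well would come from the cells, particularly if they are pigmented, and you are keeping those. As for thermal properties, 8 mM sodium pyruvate is less than a gram per litre, so heat capacity, conductivity and evaporation will be practically the same without it. The normal lids and fill volume, which do affect heat loss, are unchanged.

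The cells will lose an energy substrate, and the buffer will be about 15 mOsm/kg more dilute than your assay mixture. Plain DPBS is still approximately isotonic, however, and an hour in it will not remove their pigment. Even if a few cells round up, the absorbing material stays in the light path. A monolayer's metabolic heat is far too small to register against a 0.5°C threshold, so a change in metabolism cannot distort the answer. Pyruvate's peroxide scavenging could matter for a nitric oxide measurement, but you are taking no biological readout and discarding the plates. Pre-equilibration prevents ordinary warm-up from being mistaken for an LED effect, and the foil-covered wells help distinguish absorbed light from general heating of the plate, which will show in both temperature logs. Neither feature depends on the additives.

Use the workshop's plain DPBS at the normal volume and run it as planned. You do not need to adjust anything else.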